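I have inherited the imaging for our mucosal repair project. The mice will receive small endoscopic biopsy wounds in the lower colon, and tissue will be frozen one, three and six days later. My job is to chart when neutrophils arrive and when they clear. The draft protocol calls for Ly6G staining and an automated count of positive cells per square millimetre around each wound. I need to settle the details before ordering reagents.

The biggest issue is which cells I call neutrophils. Distal colonocytes express plenty of Ly6G in normal mice, while proximal ones show little or none. A biopsy removes these cells and healing restores them, so regrowth could look like persistent inflammation. Subtracting unwounded values will fail because the epithelial contribution keeps changing. Isotype controls and higher thresholds cannot remove real expression either.

First, I will stain for neutrophil elastase, E-cadherin and DAPI. Myeloperoxidase is my fallback, though it also marks some monocytes. I will not rely on S100A8 or lipocalin-2, which inflamed epithelium can make.

Second, I will try the panel, plus Ly6G, on healthy proximal, healthy distal and inflamed wound tissue. The evidence comes from limited work in female BALB/c mice, so I need to see what our strain, clone and fixation give.

Third, I will have wounds and control samples placed at one fixed distance from the anus.

Fourth, and most importantly, the software must classify epithelium before counting anything. A neutrophil must be elastase-positive and E-cadherin-negative. I will inspect a subset for lobed or ring-shaped nuclei.

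Fifth, I will score cells within the epithelium and any crypt abscesses by eye, because adjacent signals overlap. If any slides have only Ly6G, I will confine their automated counts to lamina propria and submucosa.

Sixth, I will divide each mouse's total neutrophils by the length of muscularis mucosae examined, measuring across any biopsy gap consistently. Swelling would distort a count per area.

This procedure has not been benchmarked, so I will check that unwounded distal tissue scores near zero. Unbroken rows of counted cells along the surface or crypts will send me back to the classifier. Where Ly6G forms such rows in our figures, the legend will identify them as distal colonocytes.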